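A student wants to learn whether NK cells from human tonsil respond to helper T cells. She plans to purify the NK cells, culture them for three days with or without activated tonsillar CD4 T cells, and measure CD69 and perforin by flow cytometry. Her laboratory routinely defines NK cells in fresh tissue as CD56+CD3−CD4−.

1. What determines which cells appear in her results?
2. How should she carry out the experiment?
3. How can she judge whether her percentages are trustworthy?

Answer 1. A cytometer records the proteins on a cell's surface, whichever cell made them. NK cells can receive CD3 when they touch activated T cells, and by three days many may stain weakly for CD4. The routine definition suits cells without such contact, but drops real NK cells from mixed wells. CD3 alone can cost from several percent to roughly two fifths. Because contact also activates, the remaining cells probably understate the response. Relying only on CD56 would admit some T cells.

Answer 2. She should identify the NK cells by a dye applied before co-culture. After confirming purity, since contaminating T cells would take up dye too, she incubates them in 5 µM CFSE for 10–15 minutes at room temperature, quenches and washes thoroughly. She uses less if toxicity or spillover appears, and avoids FITC antibodies. One labelled batch supplies both conditions, alongside unlabelled T-only wells and unlabelled NK cells that test for dye effects.

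She harvests with EDTA and pipetting, then stains for viability, CD56, CD3, CD4, CD69 and perforin. In every condition she selects live singlets and then CFSE-positive cells, drawing the line between labelled and unlabelled populations. She verifies CD56 and retains events that are CD3-positive or CD4-dim.

Answer 3. T-only wells should contribute almost nothing to that gate, and dividing NK cells must remain distinguishable from unlabelled cells. Labelled CD3-positive events should show NK markers, single-cell scatter and CD4 well below T cell levels. Broad pulses with full T cell staining point to conjugates. Somewhat lower perforin does not by itself signal a mistake.

For each donor she reports the proportion f that the routine gate would reject. Multiplying f by the percentage positive in retained cells minus that in rejected cells, f × [P(retained) − P(excluded)], gives that gate's error. This check matters because the evidence covers few donors, transfer has been seen directly only for CD3, and tonsil cells may behave differently.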